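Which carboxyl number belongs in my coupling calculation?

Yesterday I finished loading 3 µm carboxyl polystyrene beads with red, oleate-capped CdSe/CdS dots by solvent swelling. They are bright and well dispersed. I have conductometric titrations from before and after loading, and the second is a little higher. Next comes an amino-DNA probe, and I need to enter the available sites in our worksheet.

Best answer: Most people would enter the newer titration, or fall back on the original beads. Both overstate capacity. The dots lodge on the surface, apparently blocking carboxyls while adding titratable oleate, so perhaps only a third of the couplable sites survive.

Instead, saturate EDC/sulfo-NHS-activated loaded beads with the cleavable amine N-APPA. Wash, release its chromophore with 4 mM TCEP for 45 minutes, and read the combined bead-free supernatants against a blank at 343 nm. In a 1 cm cell, nmol/mg equals 125 × absorbance × mL ÷ mg of beads. Optimize DNA separately, treating this as its upper limit.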